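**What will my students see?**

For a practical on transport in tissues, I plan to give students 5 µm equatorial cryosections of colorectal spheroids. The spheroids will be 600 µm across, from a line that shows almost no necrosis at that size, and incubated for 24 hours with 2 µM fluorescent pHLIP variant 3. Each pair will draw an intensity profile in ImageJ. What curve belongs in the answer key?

**Best answer**

Many people would worry about dead central tissue disturbing the stain, but your spheroids will have almost none.

Consider instead that your tracer reacts to the environment it travels through. A washed specimen records where such a tracer has been held, and over many hours a small inflow with little escape can amount to a great deal.

In this case low pH inside the spheroid promotes membrane insertion. A key showing the familiar diffusion curve would have you marking accurate measurements wrong.

Draw a moderate shoulder over the first 50 µm, a valley at about 50-100 µm, and then a climb to a core much brighter than the edge. Tell the class that retention of inserted peptide is the probable reason. The boundaries rest on one cell line, so take the final key from your own slides. Have students subtract background and use 20 µm bins so that the valley survives averaging. Also hand out sections labeled with non-inserting K-pHLIP, which should show the same shoulder and no central climb.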